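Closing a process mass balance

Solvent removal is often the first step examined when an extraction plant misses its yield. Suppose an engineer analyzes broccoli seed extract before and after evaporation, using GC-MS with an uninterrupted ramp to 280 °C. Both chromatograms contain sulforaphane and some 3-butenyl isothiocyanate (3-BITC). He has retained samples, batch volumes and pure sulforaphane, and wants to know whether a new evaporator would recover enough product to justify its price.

The chromatograph is itself a heating step, capable of making 3-BITC from sulforaphane. Its contribution must be removed before any loss is charged to the evaporator. Turning down the inlet and transfer line is tempting, but the compound spends far longer in the column.

1. Limit the temperature at which sulforaphane travels. On a 5%-phenyl column (30 m × 0.25 mm × 0.25 µm) with 1.5 mL/min helium, start at 60 °C for 1 minute and heat at 10 °C/min to 150 °C. Wait there for 14 minutes, extending the wait until the whole peak has emerged. Only afterward heat at 20 °C/min to 280 °C for 10 minutes.

2. Sweep the sample quickly through a 225 °C inlet with a 20:1 split. Much colder inlets offer little and may collect deposits. Keep the transfer line between 250 and 290 °C.

3. Test with pure sulforaphane, since seed extracts may contain genuine 3-BITC. Record full scans and follow m/z 113 along the complete chromatogram. Column damage appears as a low mound with the 3-BITC spectrum leading up to sulforaphane, well outside the usual integration window. Cure it by eluting cooler. Inlet damage appears as a sharp early peak and responds to a higher split or lower inlet temperature.

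4. With the mound gone, calculate 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], where A is area, and seek less than 1% degradation. Calculated sooner, this figure is falsely reassuring.

5. Remeasure both streams using calibrants that bracket them and an internal standard such as 2,6-dimethylphenyl isothiocyanate. Streams under about 25 µg/mL need LC-MS/MS.

6. Multiply concentration by volume for each stream. The difference is the free sulforaphane lost during evaporation, and its value caps what new equipment could recover. Bound forms and glucoraphanin lie outside this balance.

How much a given column destroys is not well established. Before adopting a quicker program, confirm that it shows no mound and gives the same analyte-to-internal-standard ratio as the 150 °C hold.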